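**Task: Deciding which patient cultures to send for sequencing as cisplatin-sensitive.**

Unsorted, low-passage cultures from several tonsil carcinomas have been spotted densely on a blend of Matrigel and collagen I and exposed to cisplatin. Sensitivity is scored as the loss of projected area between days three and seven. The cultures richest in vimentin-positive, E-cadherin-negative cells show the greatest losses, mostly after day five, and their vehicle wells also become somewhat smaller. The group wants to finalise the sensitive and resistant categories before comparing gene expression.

The telling detail is that fibroblast-rich cultures shrink after day five even without cisplatin. Fibroblasts activated by collagen contract the gel on about that schedule, so your categories may reflect stromal content, and the sequencing would inherit the error. Normalising to vehicle cannot be trusted to fix this, because the drug may also alter contraction.

**Action:** Hold the samples and repeat the assay without collagen, as no safe concentration is known.

1. Set 30 µL of 4 mg/mL Matrigel per well for two hours, then spot 5,000 cells in 5 µL on top.
2. Drive invasion with equal parts complete Endothelial Cell Growth Medium 2 and centrifuged, 0.22 µm-filtered medium from cancer-associated fibroblasts. Ordinary serum medium would leave the tumoroids small and non-invasive.
3. Inspect every isolate's vehicle wells through day seven, since the approach has been validated only narrowly.
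4. Assign categories from treated area relative to vehicle area, using only isolates whose gels stay intact.

Validate separately before extending the assay beyond a week.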